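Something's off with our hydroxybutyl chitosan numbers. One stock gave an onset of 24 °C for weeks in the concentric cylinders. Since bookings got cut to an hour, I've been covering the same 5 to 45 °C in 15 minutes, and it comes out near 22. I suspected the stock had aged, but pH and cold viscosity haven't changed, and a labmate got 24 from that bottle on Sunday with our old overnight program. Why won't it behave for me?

Your stock is fine, as Sunday's run shows, and the fast program is almost certainly responsible. At about 2.7 °C/min, a lagging sample or slow gelation would make the onset read high, but a lagging sensor can make it read low.

My first suspect is therefore a temperature reading that trails the sample, so it starts to turn before the display reaches 24. This doesn't happen in every fixture, so check yours. Run your ramp on water with a fine thermocouple at the wall and the bob still. If it leads the display by about 2 °C, check the sensor's seating and which channel is logged. Even a well seated sensor can trail if it sits inside the bob.

Next, compare the two programs. A shortened cold hold can leave aggregates from handling at room temperature, which is close to your onset, so keep the sample on ice and precool the cup. A higher frequency, sparser points or heavier smoothing can also move the apparent onset earlier, so copy the old settings and compare raw curves.

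For your hour, narrow the range. Hold at 5 °C for ten minutes, go to 18 °C and settle for five, then ramp to 28 °C at 0.5 °C/min. That takes about 40 minutes and should land within roughly half a degree of 24. Check once, in a longer slot, that a fresh fill at 0.2 °C/min gives the same onset. If the onset still moves, or you need the full curve, use overnight runs for reported values. Keep the 22s out of your existing series.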